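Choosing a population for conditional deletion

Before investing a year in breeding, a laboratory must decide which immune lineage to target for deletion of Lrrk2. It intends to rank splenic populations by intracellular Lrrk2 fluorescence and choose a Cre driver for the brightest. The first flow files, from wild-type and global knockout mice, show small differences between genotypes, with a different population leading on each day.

Repeat the survey in wild-type mouse Lrrk2 BAC transgenics (JAX 012466) before choosing a driver. Their native promoter lifts macrophage Lrrk2 to approximately human abundance, some five times the usual mouse level in culture. Without that increase, the ranking may reflect background noise, even with another antibody.

Rank populations by transgenic median minus the matching median from knockouts run in parallel. Because experience with this approach is limited, include nontransgenic littermates to test native detection. The ranking describes overexpression, so confirm the leading candidate by immunoblotting sorted wild-type cells before breeding begins.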